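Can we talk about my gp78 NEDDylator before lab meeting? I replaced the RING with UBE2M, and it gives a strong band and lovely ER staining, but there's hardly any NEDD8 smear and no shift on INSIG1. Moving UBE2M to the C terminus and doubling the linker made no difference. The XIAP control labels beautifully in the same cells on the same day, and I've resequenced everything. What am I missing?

My best bet is the gp78 portion you kept. With its membrane region attached, the fusion can express well yet barely label, while short cytosolic fragments can label even membrane-anchored substrates. UBE2M may get better access to substrates or its E1, though the cause is uncertain.

Fuse UBE2M to CUE through G2BR, and to the ubiquitin-binding CUE alone. Compare both with your current fusion in knockout cells, checking the smear and modification of FAF2, a known substrate. Soluble fragments may miss INSIG1, which is recognized within the membrane. CUE could also catch other ligases' substrates, so include unfused UBE2M and a CUE binding mutant, and validate hits with intact gp78.

Extract in SDS and urea at 37°C without boiling, and blot after enriching for NEDD8, as the modified fraction may be invisible in lysate. For INSIG1, deplete sterols, which favor SCAP binding, and limit degradation with 10 µM MG132 for two to four hours. Include a catalytically dead C111S fusion, because proteasome inhibition lets NEDD8 enter the ubiquitin pathway.

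If the short fusions fail too, check charging. Lyse at mildly acidic pH with 20 mM NEM and blot for the fusion on a low-percentage gel, alongside XIAP. Look for a DTT-sensitive shift of roughly 10 kDa or more that disappears after an hour of 1 µM MLN4924. If it's absent, try UBE2M with its E1-docking N terminus free, recruited through FKBP and FRB.

If charged short fusions still won't label, I'd switch to diGly proteomics in wild-type and knockout cells.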